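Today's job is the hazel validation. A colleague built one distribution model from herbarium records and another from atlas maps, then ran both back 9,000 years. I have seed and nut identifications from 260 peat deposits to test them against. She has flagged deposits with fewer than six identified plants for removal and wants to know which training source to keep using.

Where do the flagged deposits sit on her maps? If they lie mostly where the models reject hazel, they supply many of the correct absences and many of the missed finds. Deleting them could raise sensitivity and precision yet reduce specificity, the true skill statistic (TSS) and AUC. I should not promise her sharper discrimination. Nor can I assume a decline, since the evidence is slim and may not carry over to plants.

With thresholds set from modern records, I can find out. Among deposits lacking hazel, I will see whether rich ones are more often classed as suitable. If so, filtering must cost specificity. The same imbalance among deposits containing hazel would lift sensitivity.

Her cutoff then becomes a series: all deposits, at least two species, and so on to six, while both classes remain plentiful. Each row needs counts and prevalence, because a larger share of presences alone flatters precision, F2 and Sørensen. I will compare the training sources within rows, alongside a prediction of hazel everywhere, and recommend one only if its advantage survives the series.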